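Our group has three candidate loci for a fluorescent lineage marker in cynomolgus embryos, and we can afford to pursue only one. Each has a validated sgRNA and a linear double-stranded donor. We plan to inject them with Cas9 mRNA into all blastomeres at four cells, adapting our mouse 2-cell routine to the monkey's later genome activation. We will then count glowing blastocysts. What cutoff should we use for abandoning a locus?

Fix the injection stage before setting any cutoff, or you could discard three usable loci. Matching genome activation sounds sensible, but cynomolgus knock-in appears highest in zygotes, much lower at two cells and lowest at four. Injecting every blastomere does not rescue it if each cell's chance of success has fallen far enough.

Run the screen in zygotes. Look for two pronuclei from roughly six hours after sperm injection, then deliver 1–3 pl. Supplement your mix with CasRx mRNA (100 ng/µl) and three or four guides against POLQ transcripts (50 ng/µl each). This transiently reduces microhomology-mediated end joining and may give around half again as many positives, though the benefit varies by locus.

Share each collection between POLQ and control guides for at least three rounds, and verify knockdown by quantitative RT-PCR. Rank loci by positive blastocysts per injected embryo, with both junctions sequenced. Your cutoff is the number of positives you need divided by the zygotes you can obtain.

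The stage preference is not established across loci, so keep a simultaneous zygote group if you still try four cells.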